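An immunologist would naturally expect a negative control to stay negative. The protein MR1, loaded with the ligand 6-FP, leaves T cells quiet when bound to a plate. Yet given to dendritic cells at high doses, it can activate those T cells, for unknown reasons. A control's silence is established only under the conditions tested.

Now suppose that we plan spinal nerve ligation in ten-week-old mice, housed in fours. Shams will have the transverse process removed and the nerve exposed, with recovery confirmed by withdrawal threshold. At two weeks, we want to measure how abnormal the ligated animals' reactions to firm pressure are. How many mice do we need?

Here too, a control approved in one test is used in another, where any activity would be subtracted from our effect. Threshold testing is our plate, and firm pressure our dendritic cells. Sensitised shams would make us underestimate the abnormality, however many mice we used.

Rats can remain hyperalgesic on the operated side two weeks after this sham surgery, despite normal thresholds and weight bearing. Reports are mixed, and in mice it is only a suspicion, so run a pilot that includes naive animals. Before surgery and at two weeks, grade responses from 0 for nothing to 4 for licking or biting, using mouse-appropriate forces extending well above threshold. Compare the change in area under the above-threshold curve between shams and naive mice. A small pilot can miss the excess, so use its variability to size all three groups.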